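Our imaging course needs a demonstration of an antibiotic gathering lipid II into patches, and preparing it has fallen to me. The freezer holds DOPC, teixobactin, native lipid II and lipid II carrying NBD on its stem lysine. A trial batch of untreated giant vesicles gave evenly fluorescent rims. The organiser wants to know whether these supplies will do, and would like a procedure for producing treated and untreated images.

Patches appear when a ligand draws fluorescent lipid II together, raising its local concentration above that in the surrounding membrane. The picture is faithful as long as the labelled molecule can still take part in binding and assembly.

A dye on the lysine can spoil this when the ligand engages the pentapeptide. For such a ligand, or one whose contacts in membranes were unknown, I would want the dye at the end of the tail. Our antibiotic, however, is teixobactin. In membranes it binds the pyrophosphate and adjacent sugar and leaves the stem free. The probe in the freezer is suitable, and I will use it as follows.

1. I will mix DOPC with about 0.4 mol% of the lysine-labelled lipid II, dry it as a thin film on the electrodes and protect it from light.
2. I will electroform the vesicles in 300 mM sucrose.
3. I will coat the slides with BSA so that the vesicles are less likely to burst on the glass.
4. I will prepare wells with several teixobactin concentrations around its minimum inhibitory concentration, all in 300 mM glucose. One more well will contain glucose and the same amount of solvent without antibiotic.
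5. I will add vesicles from one batch to every well and let the denser sucrose carry them to the bottom.
6. I will excite at 488 nm and collect stacks with identical settings, keeping the power low to limit bleaching.
7. I will look for bright patches that are absent from the untreated well and choose representative fields for the class.

The caption will say that teixobactin clusters lipid II in DOPC vesicles. These pictures alone do not establish oligomerisation of the antibiotic or how it kills. I can tell the organiser that our supplies will do.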